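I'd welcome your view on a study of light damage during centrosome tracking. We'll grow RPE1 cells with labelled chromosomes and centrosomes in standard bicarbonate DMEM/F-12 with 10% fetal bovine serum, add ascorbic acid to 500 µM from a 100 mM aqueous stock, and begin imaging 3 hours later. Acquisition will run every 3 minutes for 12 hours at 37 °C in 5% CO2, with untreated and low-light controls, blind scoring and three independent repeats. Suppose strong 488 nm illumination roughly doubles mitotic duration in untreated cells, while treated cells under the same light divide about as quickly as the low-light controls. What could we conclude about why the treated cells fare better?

I start from why an antioxidant should help. Blue light excites fluorescent labels and flavins, generating reactive oxygen species that can delay mitosis. Using ascorbate against these assumes that it is still reduced, and in the right place, when the light comes on. That is easy to arrange in fresh, clean buffer, but DMEM/F-12 contains iron and copper, which catalyse its oxidation. At 37 °C I'd expect a half-life of roughly one to a few hours, so much of the dose could be gone before imaging and most of it well before the end.

Does that undermine an antioxidant explanation? It would if protection depended entirely on the medium. But cells import ascorbate, take up and reduce its oxidised form, and recycle it using glutathione and NADPH. The three hours are therefore also a loading period, and the intracellular pool, close to the excited labels, can outlast the external one.

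I also wonder about the peroxide formed as ascorbate oxidises, which might induce the cells' own defences. It would have to precondition them strongly enough to abolish a twofold delay without itself disturbing division. Standard DMEM/F-12 contains about 0.5 mM pyruvate, which, together with the cells, removes peroxide as it forms, so I consider that an unlikely main cause. Acidification is smaller still, since 0.5 mM acid meets a roughly thirtyfold or greater excess of bicarbonate under controlled CO2.

I'd conclude that ascorbate treatment prevents the light-induced mitotic delay, most likely by limiting photo-oxidative damage through ascorbate the cells have taken up. Timing alone doesn't distinguish radical scavenging from quenching of excited labels, or show that all damage is prevented, and 500 µM describes only the starting dose. To locate the protection, I'd wash out the ascorbate just before imaging, giving controls the same medium change, and see whether the rescue persists.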